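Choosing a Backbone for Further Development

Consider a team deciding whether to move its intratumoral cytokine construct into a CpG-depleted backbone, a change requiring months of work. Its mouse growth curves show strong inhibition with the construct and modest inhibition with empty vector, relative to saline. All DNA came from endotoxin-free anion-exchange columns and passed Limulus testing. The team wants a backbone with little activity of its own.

Redesign helps only if the sequence causes the background. Column-purified plasmid can slow tumors even below 0.1 EU/ml, probably through bacterial material that the assay cannot see. Before recloning, extract both plasmids three times with 0.03 volumes of buffer-equilibrated Triton X-114. Each round involves mixing, chilling, warming to 37°C, centrifuging at room temperature, and collecting the upper layer. Recover the DNA with isopropanol. Then compare tumor growth under saline, original vector, and extracted vector from one batch. CpG depletion merits consideration only if the inhibition survives this cleanup.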